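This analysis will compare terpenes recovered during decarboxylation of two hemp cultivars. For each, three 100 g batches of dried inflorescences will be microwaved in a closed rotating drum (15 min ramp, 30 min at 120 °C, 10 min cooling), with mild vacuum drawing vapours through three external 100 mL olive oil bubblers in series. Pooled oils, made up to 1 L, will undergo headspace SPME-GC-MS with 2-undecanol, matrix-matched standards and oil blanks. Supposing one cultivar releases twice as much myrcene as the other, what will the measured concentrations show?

The oil from the higher-releasing cultivar should show about twice the myrcene concentration, within batch and assay scatter. Plant mass, treatment and final volume are identical, so concentration tracks the amount released. Each 100 mg captured will read as 100 mg/L.

Myrcene escaping through the bubblers would distort this ratio only if the cultivars lost substantially different fractions. Near room temperature, myrcene favours oil over air by a factor of roughly several thousand, so stripping even one 100 mL trap would take hundreds of litres of gas. A closed drum under mild vacuum should deliver far less, and two further traps catch what passes the first. The likely load, at most around a gram, is also far from saturating the oil. Any modest loss will therefore be about the same proportion for both cultivars and cancel in the ratio.

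Concentrations will be calculated from myrcene to 2-undecanol response ratios against the matrix-matched standards, after blank subtraction. Results will be reported as milligrams recovered per 100 g, with the cultivar ratio and its confidence interval based on the three batches each.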